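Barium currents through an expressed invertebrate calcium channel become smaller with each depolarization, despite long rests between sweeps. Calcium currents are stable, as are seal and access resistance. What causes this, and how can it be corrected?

This is most likely an uncommon use-dependent decay in barium, as occurs in Trichoplax CaV2. The mechanism is unknown, but brief, strong hyperpolarization can stop it where long rests fail.

Step to -200 mV for 50 ms immediately before every test step, in both ions, watching the leak. This may not work for every channel, so repeat a fixed step with and without it. Barium currents should steady and calcium currents stay unchanged.

To confirm that the loss requires depolarization, wash in barium and wait several minutes without pulsing. The current should be preserved. Use a barium-only bath to exclude mixing with calcium. Also try doubling the interval and holding 20 mV more negative, because barium can shift inactivation to lower voltages. If that restores the current, simply keep those settings.

If decay persists, record in calcium, with 10 mM internal BAPTA if you need to limit calcium-dependent inactivation. Strontium is also worth trying. If barium is essential, lower its concentration, use fewer and shorter steps, include MgATP, and bracket measurements with reference pulses.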